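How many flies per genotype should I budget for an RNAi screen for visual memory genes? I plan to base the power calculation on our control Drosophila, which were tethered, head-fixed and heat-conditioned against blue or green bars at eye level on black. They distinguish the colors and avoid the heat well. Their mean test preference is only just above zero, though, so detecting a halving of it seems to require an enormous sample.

Hold off on that calculation, because your controls may have almost no memory to lose. On black, eye-level bars can produce near-zero memory despite normal discrimination and heat avoidance. Center them 20° above the eye's equator, at a height of 0.364 times the arena radius, and level each head, since upward pitch cancels the gain. Treat that angle as a starting point and check neighboring elevations, judging by (safe time − punished time)/total time with the heat off. Then run fresh controls at the chosen position and size your screen from their mean and variance.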